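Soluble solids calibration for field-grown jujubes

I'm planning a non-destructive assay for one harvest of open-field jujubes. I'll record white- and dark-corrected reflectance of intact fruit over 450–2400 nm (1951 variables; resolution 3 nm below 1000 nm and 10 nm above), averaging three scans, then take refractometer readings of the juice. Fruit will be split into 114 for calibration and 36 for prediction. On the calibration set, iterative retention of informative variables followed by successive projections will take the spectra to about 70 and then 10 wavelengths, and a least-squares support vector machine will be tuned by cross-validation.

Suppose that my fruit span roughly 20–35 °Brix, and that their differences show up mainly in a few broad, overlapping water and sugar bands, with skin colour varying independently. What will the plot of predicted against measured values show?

Near-infrared Brix calibration grew up on fruit such as apples and peaches. It relies on skin thin enough to pass light, outer flesh that represents the juice, and sugar variation well above the reference error. Fresh jujubes fit these conditions. Their skin is thin, the stone lies beneath most of the flesh sampled in reflectance, and your 15 °Brix span is generous.

Could ten wavelengths lose useful signal? That would matter if sugar information were spread across many independent, narrow features. Your bands are broad and overlapping, and sampled more finely than the instrument resolves, so the 1951 variables are highly redundant. Ten chosen for low collinearity should cover water, sugar and scattering, sacrificing only some noise averaging. Skin colour could mislead if it tracked sweetness, but yours varies independently, and pigments absorb mainly in the visible.

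Expect your 36 prediction fruit to fall along a clear rising line near 1:1, perhaps slightly flattened, with the sweetest underpredicted and the least sweet overpredicted. As a rough estimate, the error will be 1–1.5 °Brix and R² about 0.8–0.9, comparable to a full-spectrum model. Scatter will probably exceed what cross-validation suggests, since those fruit also chose the wavelengths, but your held-out set gives a fair measure for this harvest.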